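When you follow bacterial growth in plant hydrolysate, you usually blank OD600 against uninoculated medium incubated alongside the cultures and read a flat or negative trace as no growth. That reading is unsafe. Wild type and hydrolysate-tolerant *Clostridium thermocellum* can lighten poplar hydrolysate medium enough to read below the blank, an observation that rests on negative readings and noted fading rather than a color measurement.

At low density, OD is roughly the sum of cell scattering and dissolved absorbance, so a blank is valid only while its background matches the culture's. Lost color can therefore offset gained turbidity, although a flat trace may also reflect real inhibition.

Start by checking the blank, which a clearly negative reading already shows is mismatched. For a flat trace, spin samples of the culture and its blank, keeping anaerobic samples away from air, and promptly compare both supernatants at 600 nm against water.

When the trace is negative or the culture supernatant is lighter, the first thing to try is a correction that follows from standard photometry but is untested in this system:

1. Sample the culture at time zero and at each later time point, again keeping anaerobic samples away from air.
2. Read the whole sample at 600 nm against water.
3. Centrifuge it until clear and promptly read the supernatant against water at the same path length.
4. Subtract the supernatant reading from the whole-sample reading and follow the difference over time.
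5. Treat the uninoculated medium identically.
6. Confirm apparent or borderline growth by cell counts or pellet protein, because any precipitate that pellets is counted as cells in the subtraction.

One possible explanation for the fading is that the cells degrade colored hydrolysate compounds. Another is that culture and blank differ in pH or redox state, changing the color of the hydrolysate or resazurin. The subtraction applies under either explanation.

The fading is known from *C. thermocellum* ATCC 27405 and its tolerant derivative in MTC medium with 17.5% v/v dilute-acid poplar hydrolysate. With other concentrations, organisms, feedstocks or pretreatments, assume neither fading nor a matching blank, and use the same check. A strong OD rise still indicates growth, and the ordinary blank is adequate for guiding serial transfers of clearly growing cultures.

By default, keep the ordinary blank for obvious growth. Before scoring a hydrolysate culture as not growing, compare supernatants if its trace is flat, and subtract its own supernatant if that is lighter or the trace is negative.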